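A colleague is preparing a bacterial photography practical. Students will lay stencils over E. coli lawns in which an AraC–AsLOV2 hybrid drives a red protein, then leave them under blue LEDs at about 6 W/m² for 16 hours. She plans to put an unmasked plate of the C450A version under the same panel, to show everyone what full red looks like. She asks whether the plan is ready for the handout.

Expect that reference plate to come out pale. This hybrid switches off under such an overnight exposure despite C450A, so students could conclude that the strain is broken. Before class, put C450A and insert-free AraC plates under the actual panel for all 16 hours, each beside a foil-wrapped twin. If only the exposed C450A plate loses color, the mutant cannot be presented as insensitive to your lamps. Change the handout so that the full-red reference is a plate kept in foil all night.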